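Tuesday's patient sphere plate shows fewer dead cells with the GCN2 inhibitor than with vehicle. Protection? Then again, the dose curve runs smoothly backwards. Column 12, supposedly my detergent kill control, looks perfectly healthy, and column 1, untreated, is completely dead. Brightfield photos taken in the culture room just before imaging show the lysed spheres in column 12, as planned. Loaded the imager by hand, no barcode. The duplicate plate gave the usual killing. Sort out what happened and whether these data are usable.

The plate almost certainly went into the imager rotated by 180 degrees. Your photos put the lysed spheres in column 12 just before imaging, so the dosing was right and the reversal happened afterwards. Rotation explains the swapped controls, the backwards curve and the normal duplicate. There is no evidence of protection here, and the data should be usable once remapped.

1. Confirm the orientation by matching a few distinctive wells between the culture room photos and the imager's pictures, using sphere shapes, fibres or empty wells. On a 96-well plate, the image labelled A1 should show the real H12.

2. Keep the raw files untouched and remap a copy, reversing both rows and columns. A becomes H, B becomes G and so on, and the true column is 13 minus the recorded one. Flipping only the columns would fix the controls but leave any row-specific samples or treatments mislabelled.

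3. Rerun the analysis from the raw values, since any normalisation, background subtraction or thresholds based on control wells used the wrong ones. If exposure was set automatically on the supposed kill wells, which were actually healthy, check the dead-cell channel for saturation. If you imaged only part of the plate, check that all the intended wells were captured.

4. Apply your usual acceptance criteria, then compare the corrected curve with the duplicate. Record the rotation and keep the photos with the analysis, because they justify the correction independently of the result you expected.

If the wells don't match a rotation, check whether the analysis template or export reversed the columns. If you can't establish well identity, or the images are badly saturated, rely on the duplicate and repeat when material allows.

For future plates, mark the A1 corner and put one extra kill well in an off-centre position, so orientation is obvious from the data alone.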